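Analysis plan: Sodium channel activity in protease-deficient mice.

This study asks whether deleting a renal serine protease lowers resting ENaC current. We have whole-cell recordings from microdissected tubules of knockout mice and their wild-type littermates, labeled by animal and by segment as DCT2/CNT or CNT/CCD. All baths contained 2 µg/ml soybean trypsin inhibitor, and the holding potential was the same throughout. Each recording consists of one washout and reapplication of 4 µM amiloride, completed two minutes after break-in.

We will compare the amiloride-sensitive currents directly between genotypes.

A time-matched correction becomes necessary when a cell is followed before and after trypsin. The stimulated current then peaks and declines within minutes, and spontaneous run-up in CNT/CCD inflates the ratio of later to earlier readings. Our cells each supply one resting measurement at the same early time. There is no transient response to catch and no before-and-after interval in which drift could pass for a treatment effect, so normalization and mock subtraction are unnecessary.

1. An analyst unaware of genotype will check seal quality, access resistance, and completeness of amiloride washout against criteria set in advance. All exclusions will be listed.
2. For each cell, we will calculate ΔI as the current just before amiloride reapplication minus the blocked current, using one sign convention throughout. Technically sound cells with little current will be retained.
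3. We will keep DCT2/CNT and CNT/CCD separate. Their resting currents can differ severalfold, so pooling could turn uneven sampling into an apparent genotype effect.
4. Within each segment, we will fit a mixed model with genotype as a fixed effect and mouse as a random effect, because cells from one animal are not independent.
5. We will inspect the residuals and repeat the comparison on per-mouse means to check that the conclusion does not depend on the model.
6. We will report each genotype difference in picoamperes with its 95% confidence interval, plot every cell by animal, and state the numbers of cells and mice.

A smaller current in knockouts will be interpreted as lower resting ENaC activity under these conditions. It will not by itself establish reduced cleavage, since fewer channels at the surface could also explain it.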